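A nerve terminal can show no green fluorescence and still be silenced. When neurons receive a release-blocking enzyme with a fluorescent marker, the enzyme works at levels too low for the marker to be seen. Call every dark terminal active, and silenced ones enter your controls, shrinking the difference you wanted to measure.

Genome modelers have a related problem. They often discard rare contacts between chromosomes as noise, yet those contacts are so numerous that together they determine where chromosomes sit in the model. In both fields, a rule suited to conspicuous cases misfiles a whole class of real ones.

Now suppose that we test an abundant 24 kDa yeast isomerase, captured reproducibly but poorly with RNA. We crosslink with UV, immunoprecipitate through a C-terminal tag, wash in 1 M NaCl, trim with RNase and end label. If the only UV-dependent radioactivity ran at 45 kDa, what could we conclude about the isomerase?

Answering "a contaminant" makes one property, expected size, the test of identity. Any real binder lacking that property is bound to fail. Position here corresponds to fluorescence, and a scarce form of our protein, like those rare contacts, could matter far more than its faintness suggests. We might reject a true hit. Such forms have little precedent, and why they would bind differently is unknown, so for now the band is unassigned.

To assign it, probe the same membrane for the tag, exposing long enough to reveal minor species. Look for a match at 45 kDa, with both signals absent from untagged cells. Score each species as background-subtracted radioactivity over its own unsaturated tag signal. Finding the form without UV shows that crosslinked RNA doesn't explain its shift, but not that cells contained it. Before reporting a subpopulation, exclude cleavage after lysis with lysate incubation and protease inhibitors, a still more pressing check for faster bands. And leave the 24 kDa form's status open, because it could carry RNA that labels poorly.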